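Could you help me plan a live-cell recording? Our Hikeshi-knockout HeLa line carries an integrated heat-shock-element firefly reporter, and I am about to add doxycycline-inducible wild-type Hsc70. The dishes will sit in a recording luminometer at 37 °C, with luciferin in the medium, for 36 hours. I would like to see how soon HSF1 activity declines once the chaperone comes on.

Most people would turn up the doxycycline and wait for a dip. But extra Hsc70 cannot replace its missing import carrier. It accumulates in the cytoplasm, where it may keep luciferase active longer, so your trace could climb while nuclear HSF1 carries on unchanged.

Induce Hsc70 fused to a classical nuclear localization signal instead, keep the untargeted version as a control, and image both. Divide each trace by one from identically induced dishes expressing the same luciferase constitutively. Evidence for the rise comes from single-time-point readings, so confirm direction and timing by HSPA1A qPCR.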